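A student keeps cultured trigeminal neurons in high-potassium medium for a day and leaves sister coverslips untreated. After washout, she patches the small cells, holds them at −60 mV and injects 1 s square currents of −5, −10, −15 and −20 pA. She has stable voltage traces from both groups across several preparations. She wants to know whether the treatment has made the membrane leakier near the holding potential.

**Question 1. When can square steps give a misleading picture of treated neurons, and does that apply here?**

They can mislead when the first spike is used to judge excitability. A sudden step can outrun sodium channel inactivation, allowing a cell with reduced sodium current to fire once at its usual rheobase. Detecting the loss then calls for ramps and for spike counts at up to four times rheobase.

All of this student's currents are small and negative. They move the membrane away from spike threshold, and her outcome is input resistance. No race between spike initiation and inactivation enters that measurement, so ordinary square steps are appropriate.

**Question 2. How should she analyze the traces?**

She should first check that seal quality was comparable between groups and that the voltage drop across the electrode was compensated. For each sweep, she subtracts the mean baseline voltage from the mean over a fixed late window, such as the last 100 ms of the step. She then plots voltage change against current, checks that the points are close to linear, and fits a line. Its slope is the input resistance, R = ΔV/ΔI, with millivolts divided by picoamperes giving gigaohms.

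If the voltage sags back during a step, she should report peak and late values separately. Finally, she compares groups using one value per cell for each measure, accounts for culture preparation, and checks that cell sizes are similar.

**Question 3. What may she conclude?**

Lower input resistance in treated cells of similar size would indicate more membrane conductance near −60 mV, which is what she means by leakier. Similar values with a narrow confidence interval would argue against a substantial change. Either result answers her question from the traces already in hand, and she has no need to collect ramps.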